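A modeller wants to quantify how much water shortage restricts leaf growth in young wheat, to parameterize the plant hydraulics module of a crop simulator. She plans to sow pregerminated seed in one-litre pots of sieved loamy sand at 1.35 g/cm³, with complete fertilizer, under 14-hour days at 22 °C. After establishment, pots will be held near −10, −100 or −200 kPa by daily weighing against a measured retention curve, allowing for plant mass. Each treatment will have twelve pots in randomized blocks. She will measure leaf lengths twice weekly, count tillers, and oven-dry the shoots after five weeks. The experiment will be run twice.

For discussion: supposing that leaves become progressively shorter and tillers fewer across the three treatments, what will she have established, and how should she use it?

A wheat root in these pots meets more than a change in water supply. As the soil dries, suction pulls the grains together and makes them harder to push aside. Impeded roots signal to the shoot, shortening leaves and suppressing tillers even when the leaves remain well hydrated. Loamy sand at 1.35 g/cm³ is fairly loose, which helps, but its resistance could still rise severalfold, to very roughly 1 MPa or more. Because strength and suction increase together, a smooth, repeatable trend cannot separate them.

The plant also will not experience a steady potential. In this texture, −100 and −200 kPa differ by roughly 10 mL of water per pot, while an established plant may transpire tens of millilitres daily. Each top-up wets a shallow layer and leaves the rest drier, so the roots get a brief drink followed by hours of shortage. Correct pot weight therefore says little about the potential at the root surface.

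Other concerns are weaker. This soil should be well aerated at −10 kPa, and plant mass is already allowed for. Drying slows nutrient diffusion, but complete fertilizer makes deficiency a less likely explanation.

She will have established that these watering regimes restrict shoot growth in this soil, through the combined effects of drying. I am confident that the design cannot isolate the hydraulic share, though unsure how large the mechanical share is. Fitting the whole response to the hydraulics module risks misrepresenting other soils, or counting impedance twice if the simulator treats it separately. I would use it as a soil-specific check on the whole model, and make two additions before fitting hydraulic parameters. First, include moist, adequately aerated pots packed to match the dry treatments' penetrometer resistance, to estimate the mechanical effect. Second, measure leaf water potential before dawn and through the watering cycle on spare plants, and relate growth to those values instead of the nominal targets.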